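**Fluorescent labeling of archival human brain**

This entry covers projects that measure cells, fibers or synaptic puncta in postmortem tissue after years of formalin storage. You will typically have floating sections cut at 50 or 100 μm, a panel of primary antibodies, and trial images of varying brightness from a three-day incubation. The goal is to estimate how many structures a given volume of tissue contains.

One incubation can leave deep structures unlabeled and uncounted. For faint or superficial markers, proceed without retrieval or clearing.

1. Pretreat with ultraviolet light for 18–24 hours to lower tissue autofluorescence.
2. Renew the primary at normal dilution every 72 hours, because it may run short or diffuse slowly. Allow two rounds in total for 50 μm and three for 100 μm.
3. Apply secondary twice to 100 μm sections, since it must also travel farther.
4. Verify uniform labeling through the depth before counting, as these schedules have had limited testing.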